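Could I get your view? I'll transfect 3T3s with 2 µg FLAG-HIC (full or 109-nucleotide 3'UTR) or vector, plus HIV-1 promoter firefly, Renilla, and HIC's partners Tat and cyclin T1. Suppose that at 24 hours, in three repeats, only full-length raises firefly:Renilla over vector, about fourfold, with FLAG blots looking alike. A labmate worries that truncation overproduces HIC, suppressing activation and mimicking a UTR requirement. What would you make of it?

If I imagine this conclusion proving wrong, I first ask whether the blot could have hidden your labmate's mechanism. Removing a long 3'UTR can raise expression, and HIC protein interacts with Tat and cyclin T1, so suppression by excess protein is a reasonable idea. But it needs the truncated construct to make enough extra HIC to erase a fourfold activation, landing at about the vector level in all three repeats. I would expect that to take a substantial excess, and your FLAG blots look alike. They could miss a modest difference, but hardly a severalfold one unless the bands were saturated. The shorter plasmid does supply more copies in 2 µg, but the blot already reports the net result of copy number, RNA stability and translation.

Next I work back to the denominator, which a FLAG blot cannot see. Could full-length HIC lower Renilla and so inflate the ratio? To explain the whole effect, Renilla would have to fall by about three quarters while firefly stayed level. Poorer transfection or cell loss would lower both together, and the two HIC constructs make similar amounts of protein from the same promoter, which argues against a large difference in delivery or general expression. Such selective suppression seems unlikely, and it would be obvious in the raw counts you will already have.

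I would therefore take the result at face value: under these conditions, the roughly fourfold activation requires 3'UTR sequence beyond the retained 109 nucleotides, and overproduction from the truncated construct is not a good explanation. I would go ahead as planned and show your labmate an unsaturated blot alongside the separate firefly and Renilla values. Whether the UTR is sufficient on its own is a further question, which a UTR-only construct would address.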